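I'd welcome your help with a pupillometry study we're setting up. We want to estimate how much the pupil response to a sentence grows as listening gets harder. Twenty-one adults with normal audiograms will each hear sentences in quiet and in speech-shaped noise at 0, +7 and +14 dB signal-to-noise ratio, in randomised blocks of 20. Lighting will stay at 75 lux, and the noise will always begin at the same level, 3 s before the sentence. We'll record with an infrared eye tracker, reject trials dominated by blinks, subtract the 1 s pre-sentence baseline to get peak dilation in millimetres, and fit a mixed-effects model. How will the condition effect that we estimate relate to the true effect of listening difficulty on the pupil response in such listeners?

The first thing I would consider is whether millimetres above baseline is the right scale, since people differ in resting pupil size and dynamic range. Each listener hears every condition, though, so a more reactive pupil mostly enlarges all of that person's responses together. To change the pattern, baseline or range would have to differ substantially between conditions, or the most reactive listeners would have to respond in a different direction from the rest. Neither is likely. At 75 lux, pupils should sit comfortably within their range, and task-evoked dilations of a few tenths of a millimetre are fairly independent of baseline there. Rescaling would change the units and perhaps reduce between-listener variance, but should leave the ordering intact.

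The other question is whether the baseline itself absorbs some of the effect. Noise onset causes a dilation, and listeners may brace themselves during a hard block. However, your noise starts at the same level each time, so its onset response is shared across the three noise conditions, and much of it should have passed when the baseline window opens two seconds later. Quiet lacks that onset, which makes its comparison slightly less clean. Any residual is likely to be small beside the contrast between easy and hard listening, and plotting baselines by condition will show its size. Sustained anticipatory arousal is also a separate quantity from the sentence-evoked response you want.

I would expect your estimate to track the true effect on sentence-evoked dilation, with no substantial bias from the design. Dilation should be greatest at 0 dB, where normal-hearing listeners have to work but still understand enough to keep trying. As a rough guide, it might exceed the easiest conditions by around a tenth of a millimetre, while +14 dB and quiet may be hard to separate because both are easy. Keep the subtractive baseline, and let the condition effect vary by listener in your model.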